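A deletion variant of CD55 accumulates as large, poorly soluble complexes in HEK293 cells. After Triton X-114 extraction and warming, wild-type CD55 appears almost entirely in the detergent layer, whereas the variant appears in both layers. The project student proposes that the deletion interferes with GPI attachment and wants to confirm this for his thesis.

**Does the blot establish an attachment defect?**

It does not. Aggregation can hold anchored molecules in the aqueous layer, probably by shielding their lipid. He should treat unfractionated lysate with an equal volume of 6 M guanidine hydrochloride for 45 minutes at room temperature, then partition it. Movement into detergent after this 3 M treatment points to masking.

**Can he simply dilute and add the anchor-cleaving enzyme PIPLC?**

Sixfold dilution leaves about 0.5 M guanidine, enough to risk a false negative. After diluting in Triton X-114 buffer, he should separate at 37°C and withdraw the aqueous layer completely. Bringing the 50 µL detergent phase to 600 µL with cold 0.1% Triton X-114 in PBS lowers guanidine another twelvefold.

**What would demonstrate anchoring?**

After 2.5 hours at room temperature with 8 U PIPLC and another separation, the detergent band should weaken relative to a mock digest. The enzyme's guanidine tolerance is poorly defined, so he must confirm that an endogenous anchored protein shifts. The test detects anchoring without measuring its extent.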